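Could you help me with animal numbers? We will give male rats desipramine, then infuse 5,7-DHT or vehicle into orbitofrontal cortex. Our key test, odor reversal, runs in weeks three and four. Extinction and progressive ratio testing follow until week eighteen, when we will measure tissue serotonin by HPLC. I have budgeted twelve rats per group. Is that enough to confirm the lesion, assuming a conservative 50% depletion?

Expect your week-eighteen samples to be near 100% of sham. Local infusion largely spares raphe cell bodies, and orbitofrontal serotonin can go from roughly 80% depleted at three weeks to normal by about three months, probably through axonal regrowth. More rats cannot reveal a deficit that has gone.

1. Add a separate cohort with identical infusions and its own shams. Collect it at week three, as odor reversal starts.
2. Power the HPLC on that cohort. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. An illustrative SD of 30 percentage points and an 80-point deficit give four. Substitute your own SD and add spares.
3. Compare raw serotonin, noradrenaline and dopamine concentrations with shams, in both the target and neighboring cortex.
4. Report week eighteen as a description of recovery, and exclude no rat for normal serotonin.

This validates your procedure, though not each tested rat's lesion. The time course is only loosely known, so add a collection during extinction if your conclusions there require continued depletion.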